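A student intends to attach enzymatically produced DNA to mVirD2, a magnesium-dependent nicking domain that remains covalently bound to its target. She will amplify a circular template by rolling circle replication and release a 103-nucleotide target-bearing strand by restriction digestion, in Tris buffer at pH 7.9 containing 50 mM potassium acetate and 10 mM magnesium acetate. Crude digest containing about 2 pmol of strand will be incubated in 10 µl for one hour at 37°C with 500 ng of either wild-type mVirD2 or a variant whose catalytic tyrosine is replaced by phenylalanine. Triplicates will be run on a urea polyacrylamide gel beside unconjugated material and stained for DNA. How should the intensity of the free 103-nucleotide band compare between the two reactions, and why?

The catalytic tyrosine of mVirD2 attacks a phosphate within its single-stranded recognition sequence, cutting the strand and joining the protein to the new 5′ end. This covalent bond survives urea, so reacted DNA leaves the 103-nucleotide position. Phenylalanine lacks the attacking hydroxyl group. The variant may still bind the DNA, but that noncovalent complex will dissociate on a denaturing gel.

Taking the domain as roughly 25 kDa, 500 ng is about 20 pmol. This is approximately a tenfold excess over the strand, enough to consume a substantial share even if some protein is inactive.

Could buffer carried over in the crude digest prevent the reaction? It would need to deprive the enzyme of magnesium or impose an unsuitable pH or salt concentration. Tris at pH 7.9 with 50 mM potassium and 10 mM magnesium provides ordinary conditions for such an enzyme, and acetate is a mild counterion. Leftover nucleotides at typical concentrations would bind only part of that magnesium. The digest should therefore support attachment.

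The free 103-nucleotide band should be clearly fainter with wild-type mVirD2 across the triplicates, although it need not disappear, because the strand is converted into a slower protein–DNA conjugate and a released upstream fragment. With the phenylalanine variant, the band should remain about as intense as an equal loading of unconjugated material.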